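Sialic acid, a sugar at the tips of many protein-bound sugar chains, can fall off inside a mass spectrometer's heated source, probably during spraying and drying. The shortened molecule is then counted as though the sample had always contained it. In general, instruments report whatever survives or arises during measurement.

**Exercise**

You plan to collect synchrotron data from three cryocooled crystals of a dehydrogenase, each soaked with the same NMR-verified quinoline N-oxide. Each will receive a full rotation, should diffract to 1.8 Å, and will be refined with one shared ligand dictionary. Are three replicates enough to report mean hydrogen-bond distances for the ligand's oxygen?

**Solution**

Every replicate undergoes the same energetic readout, so any conversion it causes can recur in all three. The beam corresponds to the heated source, and the N-oxide oxygen to the loosely held sugar. There is a difference: besides leaving, this oxygen can migrate to carbon, apparently during irradiation, most likely forming the 2-quinolone. Checking only for loss is therefore insufficient. Three models could agree closely while all misplacing the atom by about 2.6 Å.

No number of replicates suffices until connectivity is settled, and NMR establishes it only for the stock. For each crystal, calculate a map omitting ligand and site waters, orient the ring, and find the oxygen. Where it may be on carbon, prepare a second dictionary and refine both isomers identically. Compare local difference peaks and oxygen B-factors relative to the ring. Average distances only within one species, and deposit that species, reporting the compound soaked as well.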